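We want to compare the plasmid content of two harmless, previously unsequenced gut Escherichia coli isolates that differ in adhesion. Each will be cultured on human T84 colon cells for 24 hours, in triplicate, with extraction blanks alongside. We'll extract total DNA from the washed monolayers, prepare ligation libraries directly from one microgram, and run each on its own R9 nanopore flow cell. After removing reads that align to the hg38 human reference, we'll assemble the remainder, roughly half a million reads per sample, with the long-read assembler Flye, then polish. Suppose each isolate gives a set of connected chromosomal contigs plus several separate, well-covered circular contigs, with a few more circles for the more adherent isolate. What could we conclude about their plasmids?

DNA from washed monolayers will contain a large human contribution alongside that of the attached bacteria. Direct ligation avoids amplification artefacts, although small plasmids that remain circular have no ends for adapters and may be missed. That could shorten either plasmid list, but would not create extra circles. Reagent contamination is unlikely to compete with a microgram of input, and the blanks address it.

Filtering then removes only what aligns to hg38. Mitochondrial DNA, the obvious human circle, is in that reference and should disappear. However, hg38 represents much of the satellite DNA around centromeres and on acrocentric short arms poorly. Some reads from these regions can therefore pass through with the bacterial reads, and even a small fraction of a large human input is substantial.

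Those reads consist of tandem repeats. When an assembler collapses many nearly identical units, the end of the unit leads back to its beginning, so a linear array can be reported as a circle. Reads from all the copies pile onto it, giving high coverage, and it stays separate because it shares no sequence with the E. coli chromosome. Separation, circularity and depth are thus all expected of human satellites as well as plasmids.

The controls would not distinguish them. Extraction blanks contain no T84 DNA, and triplicates would reproduce the same repeats. Differences in adhesion or monolayer survival could also change the ratio of human to bacterial reads, and hence the number of false circles per isolate.

The circles therefore cannot yet be counted as plasmids or linked to adhesion. Some may be real, but there is a strong risk that others are human repeats. Each should be screened against the complete T2T-CHM13 human assembly, and the remaining candidates confirmed in DNA from each isolate grown without human cells. Only confirmed circles should enter the comparison.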